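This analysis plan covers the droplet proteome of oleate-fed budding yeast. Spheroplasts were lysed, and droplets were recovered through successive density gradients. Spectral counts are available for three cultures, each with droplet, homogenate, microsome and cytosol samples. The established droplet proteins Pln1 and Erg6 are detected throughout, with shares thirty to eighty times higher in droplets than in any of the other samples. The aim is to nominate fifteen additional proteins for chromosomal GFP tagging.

The standard analysis requires enrichment and takes its threshold from known droplet proteins, and its weakness is that true coat proteins can appear unenriched in crude, roughly prepared fractions. Under those conditions, marker ratios are a poor guide and high abundance has to suffice for nomination. Here both markers exceed every control at least thirtyfold. That weakness is therefore absent, and we will use the standard analysis.

We will first exclude proteins represented by a single peptide or missing from any droplet replicate. For each remaining protein, we will calculate q as spectral count divided by length, and relative abundance as q divided by the sample's summed q. Values will be averaged over the three cultures.

Next, we will calculate three enrichment ratios by dividing droplet abundance by homogenate, microsome and cytosol abundance. A zero denominator will be flagged, and it will count in a protein's favor only if that protein is well sampled in droplets. Each protein's score will be its smallest ratio, so that a microsomal protein cannot pass merely by being rare in cytosol.

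The working threshold will be one third of the lower marker score. This margin is our own choice, intended to allow for counting noise and proteins with a second location. We will repeat the selection at one half and one fifth to see which nominations depend on it, and inspect where recognized mitochondrial and glycolytic proteins fall.

After removing established residents and evident contaminants, we will nominate up to fifteen passing proteins in score order, moving down any whose ratios rest on very few spectra. Abundant proteins below the threshold will receive no exemption.

Finally, tagged strains will be grown in oleate and imaged with a spectrally distinct neutral lipid dye. Only proteins whose signal coincides with or encircles stained droplets will be reported as localized.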